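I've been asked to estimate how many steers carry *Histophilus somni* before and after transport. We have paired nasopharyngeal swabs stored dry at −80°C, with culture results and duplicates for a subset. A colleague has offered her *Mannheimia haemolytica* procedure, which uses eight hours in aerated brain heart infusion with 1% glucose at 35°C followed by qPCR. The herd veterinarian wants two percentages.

First I'll find when *H. somni* peaks in culture-positive duplicates. I'll run its specific qPCR at zero and every second hour from 8 to at least 16, graph negatives separately, and process the survey at the positives' peak if the groups separate. This broth can support it despite its textbook CO₂ and supplement needs, but eight hours could miss carriers and lower both percentages. Even the total 16S plateau, around 10 hours, comes early. I expect about 14, though support is sparse enough that my own curve must decide.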